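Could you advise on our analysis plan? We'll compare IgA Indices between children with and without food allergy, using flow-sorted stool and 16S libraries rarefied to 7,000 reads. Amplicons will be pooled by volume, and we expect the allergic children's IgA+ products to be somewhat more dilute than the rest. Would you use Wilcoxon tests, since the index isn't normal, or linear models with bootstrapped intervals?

Before thinking about distributions, I'd look at the way one half of one group's measurements will get less sampling. A composite score can pick up that sort of handling difference, and a test will then faithfully find a gap that has nothing to do with your hypothesis. People probing new protein chains on ribosomes have a comparable problem. Low labelling is supposed to mean a compact chain, but some constructs label poorly even at exposed sites, possibly because of shielding.

In your pool, dilute products will get fewer reads, so allergy will be tied to relatively shallow IgA+ libraries. You might report weaker targeting if rare variants drop out of them, although nobody has established the mechanism or which way the error usually runs.

Use the linear models. The raw depth difference between a child's fractions can still influence the index once both are cut to 7,000 reads, and a plain Wilcoxon test can't adjust for it. Keep rel_depth = log2(IgA+ reads / IgA− reads) from before rarefaction, confirm that the groups overlap in it, and test it with batch by PERMANOVA. Then fit index ~ allergy + rel_depth + batch + age + sex, control the false discovery rate and bootstrap the hits. Show the estimates without rel_depth too.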